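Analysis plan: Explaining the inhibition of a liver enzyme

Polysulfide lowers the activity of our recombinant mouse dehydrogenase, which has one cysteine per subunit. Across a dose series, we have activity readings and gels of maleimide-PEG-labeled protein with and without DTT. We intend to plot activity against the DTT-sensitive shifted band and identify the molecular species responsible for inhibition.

Before attributing inhibition, we will repeat each dose with an unlabeled aliquot beside the labeled pair on non-reducing SDS-PAGE, omitting boiling. The DTT-sensitive band indicates incorporated sulfur, yet even fully crosslinked enzyme can produce it if labeling severs the bridge. We will therefore also plot activity against dimer/(dimer + monomer), using unlabeled band intensities. Where that lane contains only monomer, a persulfide or longer chain remains the candidate. Where it contains dimer that labeling converts to PEGylated monomer, we will consider a sulfur-bridged enzyme and will not count the shift as free persulfide.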